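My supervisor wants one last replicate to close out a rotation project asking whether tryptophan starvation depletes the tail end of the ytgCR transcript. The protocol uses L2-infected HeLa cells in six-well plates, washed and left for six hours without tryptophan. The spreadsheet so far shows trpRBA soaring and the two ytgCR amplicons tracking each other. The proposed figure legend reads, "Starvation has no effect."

Another identical replicate won't justify that legend. Withdrawal can boost trpRBA roughly 100-fold, and eventually cause persistence, without the downstream loss that indolmycin or interferon-gamma brings out. That contrast has only slim support, so I'll test it directly.

Beside replete and tryptophan-free vehicle wells, I'll run tryptophan-free wells with 120 µM indolmycin at 8–28 hours postinfection, then follow up with interferon-gamma. I'll trust an unchanged 2^(Ct5′ − Ct3′) under the drug only if my polarity control, ytgD:ytgA, falls relative to replete wells. Meanwhile, the legend becomes "Medium withdrawal alone produced no detectable polarity."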